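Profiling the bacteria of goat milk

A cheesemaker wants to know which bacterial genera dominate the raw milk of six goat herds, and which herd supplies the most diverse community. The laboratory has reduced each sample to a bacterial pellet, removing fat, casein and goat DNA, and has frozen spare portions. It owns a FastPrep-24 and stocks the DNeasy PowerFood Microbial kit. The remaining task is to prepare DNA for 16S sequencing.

Sequencing counts only the cells that release their DNA. In raw milk, even vigorous beating recovers proportionally less Staphylococcus and Streptococcus, and gives lower Shannon diversity, than beating preceded by enzymes. The enzymes probably weaken walls that survive the beads. Amplicon yields can look equally good either way.

1. Resuspend each pellet in 450 µL Solution MBL with 100 U mutanolysin and lysozyme at a final 25 µg/mL. The published lysozyme dose could mean stock or final concentration, so record this reading and keep it fixed.
2. Incubate for 30 minutes at 37 °C and 350 rpm.
3. Add 10 µL proteinase K at 12.5 mg/mL and incubate for 30 minutes at 55 °C and 350 rpm. Longer digestions are unnecessary.
4. Heat for 10 minutes at 70 °C and transfer to a PowerBead tube.
5. Beat at a validated setting, icing for one minute halfway if beating hard.
6. Complete the column purification, apply 35 µL PCR-grade water, wait one minute at room temperature and spin for one minute at 13,000 × g.
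7. Use the fewest first-stage PCR cycles that reliably amplify the sparsest samples, since extra cycles depress diversity.

Validate the setting beforehand, because harder beating is not necessarily more accurate. Process a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium, varying only the beating. Compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s, and adopt whichever comes closer to the known composition.

The evidence comes from cow milk and is mixed between laboratories, so check it on replicate goat milk portions extracted with and without enzymes. Compare genus proportions, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), where p is each taxon's proportion. Omit a step only if differences stay within replicate variation. Greater evenness alone does not prove accuracy.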